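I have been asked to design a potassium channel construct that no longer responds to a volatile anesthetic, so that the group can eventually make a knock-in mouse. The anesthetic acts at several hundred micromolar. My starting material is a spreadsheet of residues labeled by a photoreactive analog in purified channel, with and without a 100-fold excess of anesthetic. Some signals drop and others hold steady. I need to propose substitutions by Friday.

Most people would mutate only where labeling dropped, but that could leave our mouse drug-sensitive. A weak anesthetic may fail to displace a tighter probe, or may sit beside it. I will prioritize protected sites and call the others unresolved. I need a probe titration to see which plateau early, plus structural or functional support. Docking should guide the substitutions, since pockets can lie one or two helical turns from adducts. Evidence for such misses is thin, so I will test in cells and revisit unresolved sites if any response survives.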